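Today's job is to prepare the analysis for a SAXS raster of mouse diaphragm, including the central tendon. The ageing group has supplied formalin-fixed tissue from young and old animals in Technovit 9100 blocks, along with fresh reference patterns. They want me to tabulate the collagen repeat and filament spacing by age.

I should not promise the collagen column. Tendon is tough and still diffracts after ethanol, yet this embedding can abolish its peaks. I will fit them only if meridional sums show orders of a 64–67 nm period, and I will not blame their absence on age. The fragile myofilament lattice is the likelier survivor, although native windows would miss it. I will multiply the fresh (1,0) and (1,1) positions by 1.4, refine them on equatorial sums, and report 2π/q as processed spacings. That factor is tentative for mice, so one block gets a pilot scan.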